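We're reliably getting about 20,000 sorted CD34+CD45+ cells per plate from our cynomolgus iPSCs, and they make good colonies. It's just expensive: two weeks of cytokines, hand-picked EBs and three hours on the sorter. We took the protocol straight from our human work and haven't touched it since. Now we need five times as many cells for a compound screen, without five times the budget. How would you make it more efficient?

I'd drop the sort and the hand-picking first, then add a short expansion. Five times as many is only 100,000 cells per current plate, so modest gains at a few steps should get you there.

1. Replace sorting with CD34 magnetic enrichment, or just collect the floating cells if they are rich enough in progenitors. Use a macaque-reactive clone such as 563 with anti-PE beads, because the QBEnd/10 in many human kits generally won't work. Check CD45 on an aliquot, since CD34 also pulls down endothelium.
2. Make EBs in bulk, in microwell plates or low-attachment six-well plates on an orbital shaker at roughly 70 to 90 rpm. Use 10 µM Y-27632 for the first day, and select by size with a strainer.
3. Retune for monkey cells. Compare BMP4 at 10, 25 and 50 ng/ml, and count CD34+CD45+ cells per well daily from about day 6 to 14, since a peak can be brief and floating cells can keep accumulating after it. The human optimum may not be theirs, and an earlier peak saves feeds. Yours may not peak early, and early cells can be more primitive, so check their colonies before switching.
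4. Trim the cytokines. Keep BMP4 to the mesoderm stage, retain VEGF and SCF, and omit or halve the others one at a time in small wells. Buy the survivors in bulk from single lots.
5. Harvest more than once. Plate the EBs on matrix and collect floating cells every two or three days, checking that later harvests still make colonies.
6. Expand for three to five days in serum-free medium with SCF, TPO and FLT3L at 50 ng/ml each. A two- to threefold gain would be a good result, as longer culture tends to cost colony potential.

Run the changes beside your present protocol and judge them on cost per colony-forming cell. If the screen demands high purity, sort after the beads, which should take a fraction of the time.

Finally, see whether the assay works in 384-well plates with 500 to 1,000 cells per well, and freeze and pool batches so that the whole screen uses one tested lot.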